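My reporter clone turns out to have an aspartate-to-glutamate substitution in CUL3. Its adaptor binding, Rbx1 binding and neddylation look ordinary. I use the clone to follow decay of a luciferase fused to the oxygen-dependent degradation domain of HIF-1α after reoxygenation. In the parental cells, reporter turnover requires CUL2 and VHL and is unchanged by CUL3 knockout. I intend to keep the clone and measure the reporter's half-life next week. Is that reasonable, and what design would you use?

Keep the clone and run a standard chase. Assembly checks are insufficient when the altered cullin belongs to the ligase that destroys your substrate. In that setting, even a conservative change may weaken adaptor–substrate binding, and you would test recruitment and the response to ligase depletion. Here, removing CUL3 altogether leaves reporter turnover unchanged, so there is no CUL3-dependent degradation for the substitution to spoil.

Plate equal numbers of cells and hold them in low oxygen until the reporter accumulates. Replace the medium with oxygenated medium containing cycloheximide, and collect a starting sample immediately. Sample every few minutes at first, because decay can be fast, and continue for about an hour or until most of the signal has gone. Include wells with a proteasome inhibitor as your usual stabilization control.

Subtract background, divide by the starting signal and fit the exponential part of the decline. The half-life is ln(2)/k, where k is the fitted decay constant. Repeat on separate days, and note the CUL3 genotype in the clone's record.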